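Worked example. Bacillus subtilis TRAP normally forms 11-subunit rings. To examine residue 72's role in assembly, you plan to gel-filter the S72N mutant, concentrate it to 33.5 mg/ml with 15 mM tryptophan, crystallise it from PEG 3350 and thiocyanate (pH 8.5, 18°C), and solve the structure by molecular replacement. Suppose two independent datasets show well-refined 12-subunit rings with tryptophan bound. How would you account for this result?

The first question is whether molecular replacement could have imposed the subunit count. Rings of 11 and 12 differ in diameter and angular spacing, so the wrong model would fit poorly around most of the ring. Two well-refined datasets with bound tryptophan make that error very unlikely.

A more substantial possibility is that crystallisation selected a rare 12-subunit species. Twelvefold rings can coincide with crystallographic symmetry axes, and gel filtration would barely resolve a mass difference of about 9%. However, for selection to explain the result without any effect of the mutation, these conditions would have to draw 12-subunit rings from wild-type protein too. Wild-type TRAP crystallises readily as an 11-mer, and tryptophan, which binds between subunits, stabilises assembled rings against rearrangement. Selection could hide a mixture in the mutant sample, but it is a less likely sole cause than a substitution at the subunit interface.

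Residue 72 lies at the start of the short C-terminal segment that packs between neighbouring subunits at the outer rim. That segment acts as a wedge, helping to set the ring's curvature. Replacing serine with the larger asparagine can disrupt its packing and hydrogen bonding, displacing it and letting neighbours roll closer together at the rim. The adjustment required is small: the rotation per subunit falls from 32.7° to 30°, which can preserve both the intersubunit β-sheets and the tryptophan pockets.

The likeliest account is therefore that S72N alters C-terminal packing enough to favour closure with a twelfth subunit, identifying residue 72 as a determinant of ring size. Superposing adjacent subunits on the wild-type structure should show an essentially unchanged fold, a rotation of about 2.7°, and displaced or disordered residues from about position 72 onward. Native mass spectrometry would be needed only to extend the claim to the proportions of each ring in solution.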